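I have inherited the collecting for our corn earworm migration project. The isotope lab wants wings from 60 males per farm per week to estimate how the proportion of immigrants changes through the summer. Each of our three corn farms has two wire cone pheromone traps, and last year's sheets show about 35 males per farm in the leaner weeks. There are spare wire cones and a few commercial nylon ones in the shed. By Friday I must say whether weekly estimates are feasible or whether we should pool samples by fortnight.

My first thought is to pool, since 35 is well short of 60. But that would sacrifice time resolution on the strength of catches from bare gray cones. Males appear to find a trap partly by how bright it looks against the crop, even after dark, so those sheets probably understate what we could collect.

I will start by dressing the wire traps in white cheesecloth. One piece goes around the cone and another around the collector, tied independently so I can still empty it. The mouth and funnel stay open, and every trap gets the same cloth and layer count. Yellow would serve too, but I will stay away from green, gray or black. Each lure goes in the middle of the entrance, at the usual 1 to 1.5 meters, where leaves cannot screen the trap. I will carry spare cloth to replace any that turns dull.

How much can I promise? Half again as many would give me just over 50 males, and a doubling would give 70. Much larger gains can happen, for unknown reasons, but I cannot budget on them. Our target lies within that uncertainty, so I need a local measurement.

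Before sampling starts, I will set up a block on each farm containing a bare cone, a wrapped cone and a white nylon cone, all with matching lures. Wrapped wire might catch around twice what nylon does, but support for that is very thin. I will move the traps nightly until each has occupied every position, then repeat the cycle. Dividing each catch by its block's nightly total will keep one big flight from dominating the comparison, and I will read those shares beside the actual counts.

On Friday I will say that weekly estimates look feasible with wrapped traps, probably three per farm. Ratios among neighbors may not hold for traps standing alone, so I will confirm the yield in our final layout before committing.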